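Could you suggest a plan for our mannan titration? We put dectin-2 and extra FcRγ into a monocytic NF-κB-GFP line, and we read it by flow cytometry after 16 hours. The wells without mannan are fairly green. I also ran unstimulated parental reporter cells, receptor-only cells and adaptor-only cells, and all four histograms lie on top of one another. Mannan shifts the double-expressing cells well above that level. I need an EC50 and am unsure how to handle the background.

Most people would first fit a dose-response curve with a free lower plateau, and that is the right choice here.

Background needs more investigation when it appears only after a lectin and its adaptor are expressed together. Extra FcRγ can let dectin-2 respond to the culture's own glycans, so that untreated wells are already stimulated. You would then compare about two days of culture in mannose with the same period in galactose. Your parental cells, however, are just as green as the engineered ones. The fluorescence belongs to the host reporter line, leaving no receptor-dependent excess for a competing sugar to explain.

Run nine or ten doses from zero to saturation, keeping the incubation time and cytometer settings fixed. Gate on live single cells and take the median GFP of each well. Fit GFP = bottom + (top − bottom) × cʰ/(EC50ʰ + cʰ), where c is the mannan concentration and h is the Hill coefficient. The bottom term accounts for your background. Repeat with independent cultures and report the EC50 with its confidence interval.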